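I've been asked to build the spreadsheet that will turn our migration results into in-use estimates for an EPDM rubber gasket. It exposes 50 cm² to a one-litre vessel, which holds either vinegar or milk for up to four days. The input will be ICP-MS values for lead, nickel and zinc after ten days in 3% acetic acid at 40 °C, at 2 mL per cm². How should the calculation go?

The geometry is easy, but the sheet would feed results from one set of conditions into predictions for two quite different uses. Scaling corrects for size while preserving any error in the starting value. If another medium frees more of a substance from the same material, every number downstream is too small by that same factor, however careful the formula looks.

My starting values would all come from acid. They suit vinegar, but the milk row might display a reassuring pass that nothing has actually tested.

I can't treat acid as an upper bound for rubber. Depending on formulation, elastomers can shed far more nickel or lead into 50% ethanol, the usual stand-in for milk, and the lead difference can top a hundredfold. Zinc usually favours acid. No fixed multiplier links the two liquids, so the missing values have to be measured.

I'll request separate replicates in 50% ethanol under the same conditions, with their own blanks, and give each element two input columns. The test has 500 cm² per litre and the vessel has 50, so the scaling factor is 0.1. The sheet will take each element's higher result, multiply it by 0.1 and compare that with the limit. While the ethanol column is empty, the milk row will read "untested".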